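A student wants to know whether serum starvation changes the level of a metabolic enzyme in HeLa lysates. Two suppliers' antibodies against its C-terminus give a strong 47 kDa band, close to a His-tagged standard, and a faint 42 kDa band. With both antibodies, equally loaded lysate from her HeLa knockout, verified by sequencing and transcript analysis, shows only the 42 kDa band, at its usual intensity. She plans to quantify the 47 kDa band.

A strong band shared by antibodies to one region can be an off-target, and a tag can slow a standard enough to match it.

Question 1. When does that put an assignment at risk?

Answer. It does so when intensity, supplier agreement and a tagged standard are the only support. The true protein might then be fainter and lower, and each candidate needs checking by depletion, an antibody to another region and an untagged reference.

Question 2. Which observation settles this case?

Answer. The 47 kDa band disappears in a verified knockout, with her own antibodies and sample type. That identifies it as the enzyme independently of the standard. The 42 kDa band remains unchanged and is probably nonspecific.

Question 3. What should she do next?

Answer. She should quantify 47 kDa as planned, with no need for more antibodies or constructs. She measures the background-subtracted signal within the linear range, divides by total lane protein, and compares starved with fed cells across independent cultures.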